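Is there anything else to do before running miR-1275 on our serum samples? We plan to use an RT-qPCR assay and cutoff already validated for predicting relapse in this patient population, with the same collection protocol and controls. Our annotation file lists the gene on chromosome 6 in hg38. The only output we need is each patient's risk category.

You can go ahead. The origin of miR-1275 matters when someone knocks out its gene or assigns reads to a locus, because it also matches transcribed ribosomal repeats largely missing from hg38. Those are an unconfirmed source, with differing results between labs, so people doing that work should check their own cells.

You only need a prediction from a validated assay, and its predictive value holds whichever locus made the RNA. Source mapping would change nothing. Run the samples with your usual controls and apply the established cutoff.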